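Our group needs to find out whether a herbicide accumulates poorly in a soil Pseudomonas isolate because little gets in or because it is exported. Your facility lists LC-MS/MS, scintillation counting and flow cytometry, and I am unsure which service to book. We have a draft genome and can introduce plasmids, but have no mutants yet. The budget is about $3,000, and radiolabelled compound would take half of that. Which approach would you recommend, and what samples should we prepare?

Book LC-MS/MS. It needs no label and distinguishes intact herbicide from breakdown products, which matters because a soil Pseudomonas may be degrading it. Scintillation counting cannot make that distinction, and flow cytometry needs a fluorescent compound.

1. Spend about $600 on a pilot, depending on rates. Supply a few milligrams of standard, plus untreated and treated pellets, to establish sensitivity and recovery.
2. Grow three independent cultures to mid-log phase and resuspend at OD600 around 5 in minimal medium with succinate.
3. Add 10 to 50 µM herbicide to cells pretreated with solvent, 100 µM CCCP to disable proton-driven export, or polymyxin B nonapeptide to permeabilise the outer membrane. Check viability at your chosen doses.
4. Spin 1 mL samples through silicone oil at 0, 5 and 30 minutes, giving 27 pellets. Freeze these at minus 80 °C with the final supernatants and cell-free controls.

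A rise with CCCP suggests export, a rise only with permeabilisation suggests poor entry, and loss of total parent compound indicates metabolism. CCCP can also reduce uptake of weak acids, so a negative result is inconclusive.

Reserve about $800 to test the best RND pump candidates from your genome by plasmid-based CRISPRi or overexpression. I would buy the radiolabel only if the pilot cannot detect the herbicide in cells.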